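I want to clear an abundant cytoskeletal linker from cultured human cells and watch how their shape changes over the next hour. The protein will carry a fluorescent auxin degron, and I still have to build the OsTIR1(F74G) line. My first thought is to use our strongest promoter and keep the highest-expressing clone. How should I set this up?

Picking the top clone assumes that receptor supply sets the rate. For abundant proteins in budding yeast, it no longer does at moderate expression. There, the very strong TDH3 promoter does no better than ADH1, can increase degradation without auxin, and leaves a greater share of some targets behind. That ranking may not carry over to human cells, so I need to test it.

I'll make single-copy lines with moderate and strong promoters from the same tagged parent, keeping that parent as my receptor-free reference. I'll image all three at 0, 30, 60 and 120 minutes, subtract background, and divide by the parent's signal.

Time zero tells me how much linker each line has already lost, which matters because my control cells could change shape too. A higher endpoint in the strong line means a real penalty. The same endpoint from a lower start means I've only added leakiness. A lower endpoint suggests receptor was limiting only if the proportional drop is also larger.

I'll take the moderate line unless the strong one leaves less linker at an hour with tolerable basal loss.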